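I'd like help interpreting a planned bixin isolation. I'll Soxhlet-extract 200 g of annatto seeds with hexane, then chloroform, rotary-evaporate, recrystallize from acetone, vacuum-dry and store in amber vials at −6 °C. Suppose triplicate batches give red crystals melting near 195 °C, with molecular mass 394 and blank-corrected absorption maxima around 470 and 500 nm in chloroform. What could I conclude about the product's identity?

The main pigment of annatto is 9′-cis-bixin, C25H30O4, with a molecular mass of 394.5. The question is whether the procedure could change it into something that still fits the measurements.

The strongest candidate is isomerization. Hexane mainly removes oils, but chloroform holds the dissolved pigment near 61 °C for hours, and light or traces of HCl from aged solvent can promote conversion to all-trans-bixin. Mass would not reveal this. However, the trans form melts appreciably higher, above 200 °C, and absorbs at slightly longer wavelengths, roughly 475 and 507 nm in chloroform. Substantial conversion would shift the bands and raise the melting point or give a broad, depressed range. The supposed values fit the cis form, and these temperatures are mild compared with those that rapidly degrade bixin, so a minor trans fraction is the most that seems likely.

The solvents could also react with the pigment. Ethanol stabilizer in chloroform could esterify the free acid, and moisture could hydrolyze the methyl ester, but both need meaningful catalysis. The products would have masses of 422 and 380, respectively, so neither can be the main component. Acetone has no plausible reaction under neutral recrystallization conditions, and vacuum drying removes retained solvent that would otherwise depress the melting point.

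Finally, air during evaporation and storage can oxidize the polyene. Extensive oxidation would bleach it, shift its absorption to shorter wavelengths and spoil the melting point. Dry crystals kept cold in amber glass should change little before prompt analysis.

The product can therefore reasonably be identified as bixin, most likely predominantly the natural 9′-cis isomer, given the agreement of source, mass, spectrum and melting point. HPLC or proton NMR would be needed only to state a numerical purity or rigorously establish the geometry and isomer ratio.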